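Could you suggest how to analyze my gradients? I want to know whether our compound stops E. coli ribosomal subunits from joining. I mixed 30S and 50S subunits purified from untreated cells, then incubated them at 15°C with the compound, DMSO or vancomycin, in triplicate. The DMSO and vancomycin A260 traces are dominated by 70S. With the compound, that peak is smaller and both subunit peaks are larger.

The natural first move is to integrate the peaks and compare the 70S share with DMSO, and that is the right move here.

Extra care is needed when living bacteria spend a long time in a drug. Around a generation in vancomycin in the cold can leave a particle near 40S, possibly through lysis, which is easily mistaken for an unfinished large subunit. Your drugs met only purified subunits, so there were no cells to injure. Vancomycin can serve as an ordinary negative control, and you have no need for labeling or a washout chase.

Subtract a blank gradient and apply the same peak boundaries to every trace. For each tube, divide the 70S area by the sum of the 30S, 50S and 70S areas. Confirm that total recovery is similar across treatments, then report the difference from DMSO with its confidence interval. Keep magnesium and solvent concentrations matched, since joining is sensitive to buffer conditions.

A reproducibly lower share means that the compound reduces subunit association. Follow it with a concentration series to estimate potency.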